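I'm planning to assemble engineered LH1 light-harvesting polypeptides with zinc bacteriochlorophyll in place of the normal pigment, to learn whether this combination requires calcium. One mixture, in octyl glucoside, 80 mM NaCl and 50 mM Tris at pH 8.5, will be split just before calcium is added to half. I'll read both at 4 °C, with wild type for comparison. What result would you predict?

Most people would ask whether the two samples contain equal pigment and protein, but splitting one mixture takes care of that. I would look instead at what they share in bulk. A substance included merely as the medium gets so many chances to interact that a slight tendency becomes a large effect. Sugar chemists meet this when pyridine, their solvent, attacks an activated sugar and diverts it from the intended product.

Your bulk additive is NaCl, which raises the ionic strength to nearly 0.1 M. I'm not suggesting a similar reaction, since salt's action on LH1 is unexplained. But weakly assembling engineered polypeptides can fail entirely without calcium at only 0.06 M. With the zinc pigment I can only suspect the same. If it holds, you will see no calcium-free complex, perhaps some with calcium, and mistake assistance for necessity. Success with wild type wouldn't clear the buffer, because it can tolerate salt that defeats a chimera.

Settle it by testing near 0.02 M. Make the buffer from 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, leaving out the NaCl, and count any chelator towards the ionic strength. Compare no addition, 5 mM CaCl₂, and 15 mM NaCl as an equal-strength control. Then repeat at your original salt level. A calcium-free band that appears only at low salt would show that the buffer creates the apparent requirement.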